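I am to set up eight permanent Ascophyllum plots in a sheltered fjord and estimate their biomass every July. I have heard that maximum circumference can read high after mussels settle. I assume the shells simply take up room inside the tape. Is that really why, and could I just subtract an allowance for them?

What field experience suggests is that mussels inflate maximum circumference, by an amount nobody has pinned down, and that heavy settlement makes shoots difficult to separate without breaking. My explanation is likely but unconfirmed. Shells add bulk and byssus threads tie shoots together, yet a tangled canopy gathered loosely could add girth too. I therefore have no basis for a fixed allowance, and subtraction wouldn't save any shoots.

I can plan without settling the cause. Since 10% more girth means 21% more estimated mass when squared, I want another measurement available. Circumference around all shoots 2–3 cm above the holdfast is workable and disturbs little. I'll measure, harvest, clean and weigh plants outside the plots, then regress log mass on log(length × basal circumference). That will fit less well than maximum circumference does on harvested plants, which I can live with.

From the first July, I'll record length, basal circumference and fouling for every plant over 10 cm, keeping tape height and tension constant, and add maximum circumference only while the shoots part safely.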